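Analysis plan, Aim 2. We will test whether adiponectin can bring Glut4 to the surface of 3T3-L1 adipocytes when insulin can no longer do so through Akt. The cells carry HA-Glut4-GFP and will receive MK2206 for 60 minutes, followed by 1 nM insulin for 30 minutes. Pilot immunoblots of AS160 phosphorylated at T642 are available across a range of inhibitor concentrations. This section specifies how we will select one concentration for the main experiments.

Select the concentration by measuring Glut4 translocation, and accept it only if MK2206-resistant Akt2-W80A restores that response. The pilot blots will document drug engagement only. Substantial T642 phosphorylation can persist after translocation has stopped, so requiring its disappearance would lead us to overdose.

We will test vehicle and half-log steps from 0.01 to 10 µM, each with and without insulin. Background-corrected surface HA/GFP will be measured in about 50 unpermeabilized cells per condition in at least three experiments. The remaining response is defined as:

(insulin with drug − drug alone) / (insulin with vehicle − vehicle alone)

The lowest concentration giving 0.10 or less will be selected, and we expect about 1 µM to suffice. At that concentration, cells expressing near-endogenous Akt2-W80A must match the insulin dose-response of uninhibited controls. Without drug, the mutant must leave the response unchanged. Failed rescue above 1 µM will be treated as possible inhibition of the mutant or off-target activity.

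Because laboratories differ on how far phosphorylation and translocation diverge, we will check by plotting both against dose in our cells.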